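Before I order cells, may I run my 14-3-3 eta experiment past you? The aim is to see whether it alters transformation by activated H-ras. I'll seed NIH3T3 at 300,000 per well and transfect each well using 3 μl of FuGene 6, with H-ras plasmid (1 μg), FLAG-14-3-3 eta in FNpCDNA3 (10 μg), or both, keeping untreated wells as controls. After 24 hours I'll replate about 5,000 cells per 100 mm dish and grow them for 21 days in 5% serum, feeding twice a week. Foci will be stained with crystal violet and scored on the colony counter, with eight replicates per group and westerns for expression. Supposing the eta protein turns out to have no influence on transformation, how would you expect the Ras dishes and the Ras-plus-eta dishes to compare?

I'll follow the Ras plasmid, since the foci depend on it. Alone, 1 μg meets 3 μl of FuGene 6, a standard 3:1 ratio that gives positively charged complexes cells take up well. With eta added, 11 μg shares that same reagent, a ratio of about 0.27:1. Ras now makes up only an eleventh of the DNA, and much of it will stay uncomplexed or in poorly charged particles that leave with the medium.

Next I replate 5,000 cells without selection, so fewer Ras-bearing founders enter each combination dish. Three weeks of growth enlarges their foci but cannot replace missing founders. Could the westerns warn me? An early Ras blot might, but lower Ras could be mistaken for an effect of eta, and untreated wells reveal nothing about delivery.

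So even with an inert eta, I'd expect far fewer foci in the Ras-plus-eta dishes, possibly almost none, which would look like suppression of transformation. I'd give every well the same total DNA and reagent, for example 0.5 μg Ras plus 1.5 μg eta or empty FNpCDNA3 with 6 μl FuGene, and check delivery with a little co-transfected GFP plasmid. Under those conditions, an inert eta should give similar counts.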